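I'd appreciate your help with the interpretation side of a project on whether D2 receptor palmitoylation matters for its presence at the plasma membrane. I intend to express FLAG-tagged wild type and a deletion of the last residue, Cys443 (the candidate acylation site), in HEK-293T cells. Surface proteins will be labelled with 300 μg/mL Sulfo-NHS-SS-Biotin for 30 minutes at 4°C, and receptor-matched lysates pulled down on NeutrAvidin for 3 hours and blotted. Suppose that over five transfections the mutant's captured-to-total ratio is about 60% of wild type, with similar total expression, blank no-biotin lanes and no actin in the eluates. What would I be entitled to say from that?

Sulfo-NHS-SS-Biotin does not cross intact membranes, and trafficking is essentially stopped at 4°C, so captured-to-total signal measures the relative share of receptor at the surface. Your blank no-biotin lanes and actin-free eluates argue against nonspecific capture and leaky cells. Removing a cytoplasmic cysteine also leaves the extracellular amines that take the label unchanged.

You can therefore say that deleting Cys443 lowers the steady-state surface fraction of D2 receptor by about 40% in these cells, without reducing total expression. That is consistent with palmitoylation supporting surface delivery or retention. Attributing it to the palmitate itself would require showing that the mutant loses acylation and that blocking acylation of intact receptor has a similar effect.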